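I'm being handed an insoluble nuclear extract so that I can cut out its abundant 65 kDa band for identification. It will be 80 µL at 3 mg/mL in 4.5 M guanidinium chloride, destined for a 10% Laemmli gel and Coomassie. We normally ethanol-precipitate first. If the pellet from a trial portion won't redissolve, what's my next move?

I'd be risking protein to avoid a solvent whose effect on the separation I've only assumed to be ruinous. A reaction that fouls the loading point can still leave the separation usable, if the sample gets clear in time.

For me, the fouling is guanidinium precipitating dodecyl sulfate, and enough protein probably does get clear. Ruling out untreated extract could lose me an obtainable band.

So I'd skip cleanup, as lanes loaded from about 3 M guanidinium can resolve well enough for in-gel digestion. I'd take 16 µL, add 8 µL of water and 6 µL of 5× Laemmli buffer, and boil, matching any other sample's guanidinium. I'd run at 80 V, wait for precipitate plus dye in the stacking gel, and power down. After flushing the wells and swapping in new running buffer, I'd finish, stain and cut.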